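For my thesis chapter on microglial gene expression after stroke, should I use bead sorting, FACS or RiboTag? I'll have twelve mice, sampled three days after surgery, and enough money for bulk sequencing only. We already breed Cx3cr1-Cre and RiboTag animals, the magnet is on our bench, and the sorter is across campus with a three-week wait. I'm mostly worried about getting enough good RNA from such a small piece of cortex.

I'd use FACS, booking now and timing surgeries to match. At three days the lesion contains many blood-derived macrophages, which CD11b beads and Cx3cr1-Cre RiboTag both mix with microglia. Yield is the smaller problem, since a few thousand cells suffice.

1. Perfuse, dissociate cold or with transcription inhibitors to limit artificial activation, and remove myelin with 30% Percoll.
2. Sort live CD11b-positive, CD45-low/intermediate, Ly6C/Ly6G-negative cells straight into lysis buffer. Activated microglia raise CD45, so separation won't be perfect.
3. Use a micro-scale RNA extraction and low-input library kit, keeping mice separate, for example six stroke and six sham.

Rehearse on a spare mouse, including the walk, and check RNA quality. Beads are fine if a mixed myeloid profile would do. RiboTag avoids dissociation artifacts, but needs Cx3cr1-CreER, with tamoxifen a month beforehand, to exclude monocytes.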